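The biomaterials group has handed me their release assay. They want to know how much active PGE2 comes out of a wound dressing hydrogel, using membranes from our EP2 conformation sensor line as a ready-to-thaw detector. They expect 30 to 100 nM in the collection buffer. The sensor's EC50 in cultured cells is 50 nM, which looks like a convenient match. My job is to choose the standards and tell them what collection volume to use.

That match depends on a number from intact cells, and my detector will be membranes. Prostanoid receptors often lose affinity on disruption, even with a direct conformational readout and unchanged buffer. I should budget for an EC50 about 10 to 30 times higher, around 0.5 to 1.5 µM. Their samples would then sit near the foot of the curve, and a cellular calibration would badly underestimate release.

I'll make eight half-log standards from 15 nM to 50 µM, if solubility allows. First, I'll give one aliquot 500 nM and then saturate it. The fraction f reached by the first dose gives EC50 = 500 nM × (1 − f)/f, assuming a unit Hill slope.

Reports vary between labs, and my factor is only a planning estimate for these membranes. I'll test intact cells beside them, look at the raw signal range, and verify both plateaus. If the shift holds, I'll ask for about a tenth of the collection volume. Either way, unknowns will be read against standards on the same membrane batch.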